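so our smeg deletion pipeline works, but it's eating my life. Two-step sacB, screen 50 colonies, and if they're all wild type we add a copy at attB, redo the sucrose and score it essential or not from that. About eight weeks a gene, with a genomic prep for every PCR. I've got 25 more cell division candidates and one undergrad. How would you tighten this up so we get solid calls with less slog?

I'd triage all 25 by CRISPRi and reserve deletions for the genes that need them. Cell division candidates are often essential, so your current order puts the likely failure first. Your scoring can also call a dispensable gene essential, which step 5 fixes.

1. Spend a day checking published M. smegmatis Tn-seq and CRISPRi data, plus the M. tuberculosis orthologues. Send clearly dispensable genes straight to deletion, and flag operons.

2. Clone two or three guides per gene into pLJR962 as one batch. Spot dilutions with and without 100 ng/mL anhydrotetracycline, alongside nontargeting and ftsZ or mmpL3 controls. Allow about a month for the set, and image the depleted cells, since filaments or branches give you a phenotype too. Knockdown is polar, especially troublesome in the dcw cluster, and normal growth doesn't prove dispensability.

3. Drop the genomic preps. Heat a little colony in 50 µL of water or TE at 95 °C for 10 to 15 minutes, spin, and use 1 to 2 µL in a PCR with 5% DMSO. Save clean DNA for final strains.

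4. For likely essentials, put the complement or empty vector into the same single crossover and run both on sucrose together. Genotype about 24 confirmed resolvants each. Zero deletions against eight or more shows only that the copy helps recovery, since a viable mutant can be outcompeted or lost on sucrose. Zero in both is inconclusive. Pick late, small colonies as well.

5. Before scoring any of these as essential, swap the attB copy in the deleted strain for a differently marked empty or gene-carrying vector, using equal DNA and selecting only for the incoming marker. Hundreds of true swaps with the gene and almost none without is strong evidence for essentiality on that medium. Similar numbers mean it's dispensable, and you have your null. Check survivors for loss of the old marker and the gene, and sequence very rare nulls for suppressors. If neither vector swaps in, use depletion.

6. If cloning arms remains the bottleneck, pilot ORBIT on two genes. It needs only a targeting oligo and a common payload plasmid, and gives marked deletions in about two weeks. Keep sacB for unmarked, in-frame deletions within operons.

Give the undergrad the guide cloning, spotting and boil PCRs in plate format, while you handle design and the deletions in staggered batches of six to eight.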